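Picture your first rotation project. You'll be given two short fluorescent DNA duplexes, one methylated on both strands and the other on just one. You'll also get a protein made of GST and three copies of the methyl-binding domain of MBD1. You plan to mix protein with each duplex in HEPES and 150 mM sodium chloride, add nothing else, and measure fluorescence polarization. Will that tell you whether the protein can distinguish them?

It will tell you about one buffer, and you could easily draw the wrong conclusion. Polarization rises when protein binds the DNA and slows its tumbling. It rises whether or not the binding has anything to do with methylation. And on short duplexes with no competitor DNA, this fusion shows little or no preference at 150 millimolar salt. At 300 to 400, it discriminates well. So the physiological choice can make a useful reagent look worthless.

Now, different labs get different results here, which means you check at your own bench. Lay out one plate with three salt concentrations: 150, 300 and 400 millimolar. At each, hold both duplexes, in separate wells, at 10 to 20 nanomolar, and take the protein from low nanomolar up to several micromolar. That gives you three pairs of curves.

Then look at the space within each pair. If there's plenty at 150, stay there. If it opens only at higher salt, move there, and work at the protein concentration where the gap is widest.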